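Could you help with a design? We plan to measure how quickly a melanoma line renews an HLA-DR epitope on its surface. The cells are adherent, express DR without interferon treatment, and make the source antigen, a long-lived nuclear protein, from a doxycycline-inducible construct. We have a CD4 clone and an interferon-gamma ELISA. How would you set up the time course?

Think first about where your clock starts. You want the renewal rate of a running system, and the handiest starting signal would start it from empty. Timing from there includes building up the supply.

In B-lymphoblastoid cells, CD4 recognition of stable nuclear antigens begins 36–48 hours after induction and takes a week or more to plateau. I suspect that timing from doxycycline would make your cells look misleadingly slow too.

Instead, induce until presentation is steady, then clear the surface. Despite class II's reputation for resisting acid, 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, can remove its epitopes from lymphoblastoid cells, which survive to present again.

Melanoma needs its own pilot. After neutralising with excess medium and washing, recognition of immediately fixed cells should be near background, viability should hold, and peptide-pulsed stripped cells should stimulate the clone. If so, reculture with doxycycline and fix samples through the first day and for several more, comparing each with unstripped cells.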